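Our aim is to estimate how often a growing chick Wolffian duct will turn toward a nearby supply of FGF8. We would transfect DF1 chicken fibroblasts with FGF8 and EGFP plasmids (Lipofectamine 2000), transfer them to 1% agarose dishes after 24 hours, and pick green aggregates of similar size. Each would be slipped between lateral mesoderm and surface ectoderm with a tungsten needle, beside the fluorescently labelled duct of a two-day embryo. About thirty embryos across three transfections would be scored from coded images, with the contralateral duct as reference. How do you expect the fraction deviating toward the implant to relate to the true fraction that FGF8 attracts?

Let's imagine we finish with a misleading fraction even though every contralateral duct ran straight. Working backwards, the step that side can't check is the implantation, since it receives no wound, no lump of cells and no fibroblast secretions. Any turn those caused would be credited to FGF8.

How large would that effect have to be? As a rough illustration, if FGF8 truly attracts 60% of ducts, the carrier would have to divert a quarter of the remainder to lift our reading to 70%, a shift about the size of the sampling error with thirty embryos. The duct normally keeps closely to its track, so this requires drawing it off that track and specifically toward the graft. DF1 cells are routine carriers in chick embryos because they generally do little to neighbouring tissue on their own. A wound or lump could stall or kink the duct, but an aggregate beside its path is unlikely to produce sustained growth toward itself. We might get an occasional false turn, but probably too few to change the picture.

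We could also err downward, because green fluorescence shows EGFP expression and doesn't measure FGF8 secretion. For that to matter, a sizeable share of the green aggregates would have to be poor sources. Co-transfected plasmids mostly enter the same cells, however, and each aggregate pools many of them. Transient expression also lasts a few days, which covers the hours the duct needs to pass the graft, so silent implants should be uncommon.

We should therefore expect the fraction deviating toward the implant to be close to the true fraction that FGF8 attracts at this dose and distance, with little inflation from the fibroblasts or surgery. A set of EGFP-only aggregates would demonstrate that specificity directly, and we would expect nearly all of those ducts to keep their normal course.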